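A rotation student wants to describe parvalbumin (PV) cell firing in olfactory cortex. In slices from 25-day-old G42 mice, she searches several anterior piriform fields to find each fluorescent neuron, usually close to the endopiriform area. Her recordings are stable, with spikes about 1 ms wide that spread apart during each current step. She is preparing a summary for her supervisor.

**What should the long search suggest?** Sparse labeling may mean that the transgene marks another cell type here, so its neocortical identity cannot be assumed.

**Are these typical PV cells?** No. Piriform G42 neurons adapt, have resistances around 450 MΩ and peak near 70 Hz. Local PV-Cre neurons have much lower resistance and fire nearly three times faster.

**What should she do?** She should verify fast spiking in neocortical G42 cells from the same slices, report her piriform cells separately, stain them for PV, and use PV-Cre for her original question.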